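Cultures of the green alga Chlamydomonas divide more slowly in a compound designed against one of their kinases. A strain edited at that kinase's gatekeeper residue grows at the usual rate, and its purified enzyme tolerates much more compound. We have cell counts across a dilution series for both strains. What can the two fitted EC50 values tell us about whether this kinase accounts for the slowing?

Suppose growth follows a signal to which the target contributes a share f and a backup contributes 1 − f. At dose c, with half-inhibitory concentrations K and B, a simple model gives:

S(wild type) = f/(1 + c/K) + (1 − f)/(1 + c/B).

Let the mutation multiply K by r and activity by a. If the backup fills the gap, untreated growth stays normal, and:

S(mutant) = af/(1 + c/(rK)) + (1 − af)/(1 + c/B).

Raising r protects cells, but lowering a shifts weight onto the backup. When B is small, R = EC50(mutant)/EC50(wild type) can therefore reach one or less despite a resistant enzyme.

The unknowns dictate the experiments. Measure a as drug-free phosphorylation of a separate substrate per amount of enzyme, relative to wild type, and prefer resistant alleles near one. Plate a selective backup inhibitor, for which compensation predicts R below one. Also plate a second target inhibitor that the mutant resists and that spares the backup. Its large B should remove the hypersensitivity, and an unrelated drug should show none.

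This pattern reveals confounding without proving on-target action. The mechanism has little direct evidence, so test whether restoring full activity removes the hypersensitivity.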